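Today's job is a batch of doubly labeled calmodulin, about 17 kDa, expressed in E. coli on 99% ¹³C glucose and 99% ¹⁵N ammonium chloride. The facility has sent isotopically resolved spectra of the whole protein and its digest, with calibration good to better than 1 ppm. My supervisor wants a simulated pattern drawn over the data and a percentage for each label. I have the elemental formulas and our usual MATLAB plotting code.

First I must get the simulated masses right, using a direct centroid calculator such as emass. Merely changing isotopicdist's abundances risks errors beyond 15 ppm for the protein and 5 ppm for its peptides, swamping the instrument's error. Those figures rest on little evidence, so I will verify my own output. At complete labeling, the gain over the unlabeled monoisotopic mass must be 1.0033548 Da times the carbon count plus 0.9970349 Da times the nitrogen count. Then I can fit both percentages with 1 ppm matching, which keeps one label from standing in for the other.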